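When a control lacks an entire treatment, the treatment's incidental effects are credited to its special feature.

Consider a bacterial mutant given back its missing metabolic gene under a sugar-operated switch. Adding sugar restores a lost trait, apparently through the gene. Yet sugar can rescue without the gene: galactose probably bypasses the defect, while arabinose's route is unknown.

Similarly, a hairpin RNA designed to silence one gene in fly neurons can activate the energy sensor AMPK. So can a hairpin aimed at nothing, possibly because it occupies the silencing machinery. Flies expressing no hairpin cannot reveal this.

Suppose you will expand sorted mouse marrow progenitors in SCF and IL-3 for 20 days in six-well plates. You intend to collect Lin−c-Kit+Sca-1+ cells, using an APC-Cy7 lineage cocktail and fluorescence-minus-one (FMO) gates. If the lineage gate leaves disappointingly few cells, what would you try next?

The FMO is another control with the whole treatment missing.

| Case | Credited feature | Comes with it | Fair control |
|---|---|---|---|
| Bacteria | Restored gene | Sugar | Empty vector plus sugar |
| Flies | Target sequence | Hairpin expression | Targetless hairpin |
| Marrow | Antigen recognition | Labelled protein | Irrelevant antibody |

The prediction is that negative cells will be lost to the positive gate, making the culture seem richer in lineage-marked cells than it is.

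At this age the cells responsible are mast cells, which bind antibodies nonspecifically and form a broad, dim band above the FMO boundary. Restain before changing the culture. Suppress the binding with heparin alongside Fc block, treating all tubes alike. Gate on the complete panel with lineage antibodies exchanged for isotype controls of the same fluorochrome and concentration; its 99.5th percentile is a reasonable, though unvalidated, boundary. Include FcεRIα in its own channel, because recovered mast cells can resemble c-Kit+Sca-1+ progenitors, and count the FcεRIα-negative cells separately.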